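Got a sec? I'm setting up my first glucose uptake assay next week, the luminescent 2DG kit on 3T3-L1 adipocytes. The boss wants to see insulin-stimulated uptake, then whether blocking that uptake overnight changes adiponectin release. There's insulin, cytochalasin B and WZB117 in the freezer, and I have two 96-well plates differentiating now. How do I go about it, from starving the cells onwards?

Use plate one to establish the insulin response and inhibitor doses, and plate two for adiponectin. Aim for days 8 to 12 of differentiation, with four wells per condition.

For uptake:

- Starve overnight in serum-free DMEM, then wash twice and give 40 minutes in glucose-free KRPH with 0.2% BSA. Pipette gently, as adipocytes lift easily.
- Add vehicle, 20 µM cytochalasin B (your background control) or WZB117 at 3, 10, 30 and 100 µM for 15 minutes, matching DMSO.
- Add 100 nM insulin or buffer for 20 to 30 minutes at 37°C.
- Add 1 mM 2DG for 10 minutes, omitting it from blanks.
- Stop, neutralize and detect as the kit directs, reading in a white plate.

Expect at least a two- to threefold insulin response. If basal uptake is high, check that maintenance insulin was washed out. If cells look stressed, starve for just three hours.

For adiponectin, wash and incubate for 16 hours in DMEM with 0.2% BSA, comparing vehicle with the lowest effective WZB117 dose, each with and without insulin. Skip cytochalasin B here because it also disrupts actin. Include glucose-free medium as an independent check, since WZB117 can have off-target effects.

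Collect supernatants for ELISA, testing a few dilutions first. Use spare wells to confirm viability and that uptake is still blocked by morning.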